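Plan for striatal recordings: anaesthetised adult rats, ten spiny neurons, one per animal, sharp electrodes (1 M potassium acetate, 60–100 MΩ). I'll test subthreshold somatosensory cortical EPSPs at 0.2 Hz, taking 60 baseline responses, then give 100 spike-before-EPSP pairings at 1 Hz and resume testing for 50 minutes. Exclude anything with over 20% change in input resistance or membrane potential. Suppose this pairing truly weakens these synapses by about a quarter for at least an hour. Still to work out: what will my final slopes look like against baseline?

I picture what the neuron goes through. It is impaled, receives a small cortical input every five seconds for five minutes, fires just before that input for 100 seconds, and then receives 600 more test inputs over 50 minutes. The whole experience lasts about an hour, so my last measurements fall within the stated lifetime of the depression.

Could an hour on the electrode shrink the EPSP by itself? A 60–100 MΩ sharp tip exchanges little with the cytoplasm, so the signalling machinery should remain in place, and acetate avoids chloride loading. A deteriorating impalement would usually show up as depolarisation or falling input resistance, and my exclusions remove the worst cases. Smaller changes can pass, but a 5 mV shift against roughly 80 mV of driving force changes the synaptic current by only about 6%. To hide the depression, responses would have to drift upward by about a third across animals, which seems unlikely in stable cells.

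Could the test pulses themselves cause plasticity? This neuron is already receiving waves of spontaneous cortical input under anaesthesia, so one extra subthreshold EPSP every five seconds is a small addition. That interval allows most short-term depression to recover, the tests evoke no paired spikes, and the rate is identical before and after pairing. Up and down states will scatter individual slopes, so I should compare responses at similar membrane potentials, but I see no reason for a systematic shift approaching a quarter. Unpaired recordings would measure any residual drift if I needed to prove the cause, though they are unlikely to alter this prediction.

I expect my final slopes to average about 75% of baseline, with scatter among the ten neurons. The synapses should still be depressed 50 minutes after pairing, and this protocol should report that reasonably faithfully.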